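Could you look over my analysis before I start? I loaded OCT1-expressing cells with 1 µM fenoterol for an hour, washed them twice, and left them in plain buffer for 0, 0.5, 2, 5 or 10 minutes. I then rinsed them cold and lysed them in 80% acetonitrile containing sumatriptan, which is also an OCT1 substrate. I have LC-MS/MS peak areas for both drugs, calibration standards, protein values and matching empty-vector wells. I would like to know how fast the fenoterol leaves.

Your standard analysis will work. A second OCT1 substrate matters when it reaches intact, loaded cells. There it can inhibit efflux and roughly double retention within two minutes, even well below its Km and without inhibiting uptake. Your sumatriptan arrived in the lysis solvent, after transport had ended, so it is simply an internal standard.

Convert the fenoterol-to-sumatriptan area ratios to amounts using your calibration, normalize to protein, and divide by time zero. Fit exp(−kt) if the decline is log-linear. Subtract the empty-vector rate constant to estimate OCT1's contribution.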